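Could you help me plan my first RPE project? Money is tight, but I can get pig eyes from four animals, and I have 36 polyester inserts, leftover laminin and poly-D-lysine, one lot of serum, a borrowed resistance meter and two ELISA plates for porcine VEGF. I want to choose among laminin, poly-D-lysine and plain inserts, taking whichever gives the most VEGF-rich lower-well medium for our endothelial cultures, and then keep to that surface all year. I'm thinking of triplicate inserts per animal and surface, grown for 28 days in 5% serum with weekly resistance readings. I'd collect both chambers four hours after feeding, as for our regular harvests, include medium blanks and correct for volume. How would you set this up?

Your design fits both your question and your supplies. Four animals, three surfaces and triplicates use exactly 36 inserts, and testing every surface within each animal keeps differences between pigs out of the comparison. You have four biological replicates, so a small advantage may remain uncertain, but choosing wrongly between nearly equal surfaces would cost you little.

A coating could raise lower-well VEGF by supporting more cells or letting apical VEGF leak through, without increasing basal secretion per cell. That would matter for a claim about polarity, but you want VEGF-rich medium, and you are measuring it under your real harvest conditions. Normalizing to cell number would take you away from that goal, and the resistance readings and upper-chamber samples will already help you recognize poor monolayers. Serum background is covered by your single lot and medium blanks. Four hours is a short collection, though I would expect confluent RPE to give measurable VEGF by then, and a longer one would no longer represent your harvests.

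The ELISA capacity also works. Both chambers give 72 samples, or 144 wells in duplicate. Each plate can hold two complete animals in 72 wells, with 16 for standards and eight for blanks, so plate differences will not be confused with surface differences.

Run it as you propose. Seed each animal's cells at one density across its nine inserts, feed with consistent volumes and read resistance weekly. On day 28, collect both chambers four hours after feeding and freeze the samples until all are ready to assay. Average the triplicates, compare lower-well concentrations within each animal, and adopt the surface that comes out highest across the four. If they are practically tied, plain inserts are the cheapest to keep using all year.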